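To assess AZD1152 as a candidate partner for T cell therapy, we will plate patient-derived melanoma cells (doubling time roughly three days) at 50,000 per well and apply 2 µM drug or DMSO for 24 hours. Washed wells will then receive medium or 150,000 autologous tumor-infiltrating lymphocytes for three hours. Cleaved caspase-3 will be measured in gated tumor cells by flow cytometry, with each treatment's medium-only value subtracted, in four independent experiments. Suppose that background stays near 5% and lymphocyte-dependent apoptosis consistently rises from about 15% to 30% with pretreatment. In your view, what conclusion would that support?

Let's start with what the lymphocytes meet in each well. AZD1152 inhibits Aurora B and blocks successful division, so treated wells could hold fewer targets, giving us more T cells per tumor cell. How big is that effect? With a three-day doubling time, 50,000 control cells become about 63,000 in 24 hours. Even complete arrest leaves about 50,000 treated cells, so our ratio moves from roughly 2.4:1 to 3:1. If killing rose in proportion, 15% would become about 19%, well short of 30%.

To double the ratio, we would need to get down to about 31,000 cells, losing well over a third of those plated. Dead cells could be removed by the wash, but only about a third of the population would even reach mitosis in that day, and Aurora B inhibition usually leaves enlarged, polyploid cells that are still alive at this stage. The steady 5% background also argues against heavy loss. Counting a parallel washed well would put a number on this modest contribution.

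Could we instead be adding drug toxicity to T cell killing, or affecting the lymphocytes themselves? We subtract each treatment's own background, and it barely changes, so simple addition can't supply 15 extra points. The wash removes most of the drug, and any remainder is unlikely to boost a three-hour killing response that needs no T cell division.

So we can conclude that AZD1152 pretreatment makes these melanoma cells more susceptible to apoptosis induced by their autologous lymphocytes, roughly doubling the readout while causing little apoptosis alone. That supports pursuing it as a partner for T cell therapy. We haven't yet shown whether recognition improves or the death threshold falls, or whether the benefit survives when proliferating T cells are also exposed to the drug.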